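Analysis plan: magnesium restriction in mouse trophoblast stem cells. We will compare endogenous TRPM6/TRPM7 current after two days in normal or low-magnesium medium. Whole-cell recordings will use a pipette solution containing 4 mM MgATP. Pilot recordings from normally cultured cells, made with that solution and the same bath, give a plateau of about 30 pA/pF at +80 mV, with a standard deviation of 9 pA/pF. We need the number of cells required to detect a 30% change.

Whole-cell currents of this kind develop as the pipette solution exchanges with the cytosol, so the plateau reflects both the channels present and the inhibitors supplied. Native TRPM6 gives only partial protection against MgATP, with an IC50 near 3.2 mM in these cells. A nucleotide-free pilot would therefore overstate the amplitude available for an experiment containing MgATP, and could overstate its power.

Our pilot already used the final solution, including its 4 mM MgATP. The inhibition is contained in the measured mean and variance, and scaling them down would count it twice. We will use both values directly.

1. We set the target difference at 30% of 30 pA/pF, which is 9 pA/pF.

2. We calculate cells per group as n = 2 × (1.96 + 0.84)² × (SD/difference)², for 80% power at a two-sided significance level of 0.05. This gives about 16, or 17 after allowing for the t distribution. We will schedule extra attempts to cover lost seals.

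3. We will alternate cells from the two media on each recording day, using several independent cultures and the same pipette and bath recipes throughout. The calculation assumes independent cells, so we will add cultures if the pilot shows appreciable variation between days.

4. We will measure outward current at +80 mV after full development, around 400 seconds, and divide it by cell capacitance. External divalent cations keep the inward current too small to be a useful endpoint. Seal and series resistance criteria will be fixed beforehand.

5. We will confirm the current's identity by its outward rectification and, in separate cells, its suppression by high internal Mg2+.

6. We will compare current densities with a model that includes medium and accounts for culture, and report the difference with its 95% confidence interval. The conclusion will apply to current recorded at 4 mM MgATP.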